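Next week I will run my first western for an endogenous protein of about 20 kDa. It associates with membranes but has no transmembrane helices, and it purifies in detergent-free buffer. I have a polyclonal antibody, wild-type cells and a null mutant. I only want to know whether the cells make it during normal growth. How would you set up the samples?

Run every extract both unheated and boiled on that first gel. Lyse on ice with protease inhibitors, mix with reducing Laemmli buffer, and hold half at room temperature for 10–15 minutes while the rest gets 95 °C for 5 minutes. Load equal amounts straight away.

Boiling alone could give you a false negative, because lacking transmembrane helices does not guarantee that the signal survives heat. Evidence in such proteins is sparse, so let your lanes decide. Choose the stronger band that disappears in the null mutant, and keep boiling if the treatments tie.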